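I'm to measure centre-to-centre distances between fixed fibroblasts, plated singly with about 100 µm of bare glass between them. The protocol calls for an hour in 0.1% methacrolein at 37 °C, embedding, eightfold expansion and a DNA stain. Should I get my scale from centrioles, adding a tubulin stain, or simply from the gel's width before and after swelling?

An hour is generous, and pushing a preparative step can reduce what it delivers. In yeast, two strong DNA nicks can add fewer gene repeats than an unequal pair, possibly because simultaneous breaks spoil repair. With methacrolein, going beyond 7–10 minutes leaves centrioles under-expanded, by about a third at three hours, probably through overfixation.

But that requires dense biological material to resist swelling across the length being measured. Between my cells there will be only gel. Whatever happens inside each cell, their centres will move apart with the polymer.

So the gel is the right ruler. I'll keep the hour, measure the gel before and after, and divide my distances by that ratio.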